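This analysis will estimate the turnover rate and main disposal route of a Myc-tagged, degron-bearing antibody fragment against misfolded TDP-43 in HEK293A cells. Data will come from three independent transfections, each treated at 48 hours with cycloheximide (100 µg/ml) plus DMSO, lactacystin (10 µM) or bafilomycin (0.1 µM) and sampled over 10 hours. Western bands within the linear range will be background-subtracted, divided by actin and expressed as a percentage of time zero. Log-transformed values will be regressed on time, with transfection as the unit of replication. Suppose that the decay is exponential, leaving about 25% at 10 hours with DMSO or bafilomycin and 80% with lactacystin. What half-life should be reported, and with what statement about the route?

I'll start with the rates. Falling to 25% in 10 hours is two halvings, or about 0.139 per hour. Retaining 80% corresponds to about 0.022 per hour, so lactacystin removes roughly 84% of the decay rate.

What else does cycloheximide do? By stopping translation, it raises free amino acids and activates mTORC1, which suppresses macroautophagy. Bafilomycin could therefore look ineffective partly because its target pathway is already dampened. To overturn the ranking, though, the hidden route would have to exceed the lactacystin-sensitive rate of about 0.12 per hour. Basal bulk autophagy clears roughly a percent or so of cytoplasm per hour, so this would require very efficient selective autophagy that disappears completely during the chase. Nothing here suggests that, although a minor lysosomal contribution could be missed.

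Lactacystin is not perfectly selective either, since it can inhibit lysosomal cathepsin A. But if lysosomal inhibition explained such strong protection, bafilomycin should also have protected the fragment, and it matches DMSO.

I also wonder whether ten hours of drug exposure distorts the actin denominator. Actin is long-lived, and the loss of whole cells removes both proteins. Mimicking the rescue would require a roughly threefold selective fall in actin with lactacystin, which is implausible and would be obvious on the blot.

I would report a half-life of about 5 hours under cycloheximide chase, with its confidence interval derived from the three transfection slopes, and state that the fragment is degraded mainly by the proteasome, with no detectable bafilomycin-sensitive contribution under these conditions. The half-life remains about 5 hours with bafilomycin and rises to roughly 31 hours with lactacystin, the latter being an extrapolation well beyond the sampling window.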